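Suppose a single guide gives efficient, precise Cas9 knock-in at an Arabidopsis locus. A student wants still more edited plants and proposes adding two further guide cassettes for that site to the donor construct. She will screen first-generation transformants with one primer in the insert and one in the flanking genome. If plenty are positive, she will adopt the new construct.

**1. What would a quick verdict from those positives get wrong?**

It would treat one correct junction as a correct allele, and might approve a worse construct. At ROS1 in Arabidopsis, where one guide is already effective, going to three or four cassettes lowers precise knock-ins severalfold, yet the junction-positive share stays high. Identical and different guides both do this.

**2. What should she count instead?**

She should use the junction screen to pick candidates, then amplify each with primers outside both homology arms. Her precise rate is the number of plants with the correct full-length allele divided by the number of transformants screened.

**3. How should she choose her construct?**

The loss is known at ROS1, and laboratories differ in what they find, so she needs to check her own locus. She should transform one and three cassettes of her best guide side by side, with donor and Cas9 line unchanged, starting with several hundred transformants each. Until she can compare their precise rates, she keeps the original construct.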